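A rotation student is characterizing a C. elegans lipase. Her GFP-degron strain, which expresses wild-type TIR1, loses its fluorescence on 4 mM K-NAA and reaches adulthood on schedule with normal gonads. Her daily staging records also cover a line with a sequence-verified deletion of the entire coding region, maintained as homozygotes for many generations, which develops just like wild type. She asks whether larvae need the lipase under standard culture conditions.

Normal growth shows that a protein is unnecessary only if the protein was really absent, so the reasoning depends on how each animal came to lack it.

A degron animal keeps making the protein while auxin drives its destruction. Some may survive unseen, and IAA and K-NAA can yield different phenotypes even when GFP vanishes. When a negative rests on such animals alone, both auxins must be tried at 4 mM with their controls.

Here, one line has no coding region and therefore makes no lipase in any tissue. Its mothers lacked the gene too, so they supplied no protein or message through the egg. Its development owes nothing to the choice of auxin, the dose or the sensitivity of a microscope. Depletion with IAA could not remove more lipase than the deletion already has.

She can therefore read her records in the ordinary way. She should compare the deletion line with wild type for time to adulthood and the fraction reaching it, and report that the lipase is not required for larval development under these conditions. The K-NAA result serves as supporting evidence.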